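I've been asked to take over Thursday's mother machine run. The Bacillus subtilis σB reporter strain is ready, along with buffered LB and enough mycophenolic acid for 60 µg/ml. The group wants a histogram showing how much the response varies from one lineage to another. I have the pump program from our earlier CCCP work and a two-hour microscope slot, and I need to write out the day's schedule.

Two hours won't do. That program suits 40 µM CCCP, which gets to half its maximum in some 20 minutes and then subsides. Mycophenolic acid is about ten times slower, at roughly 190 minutes, and it stays up. I would stop before the halfway point, and my histogram would mostly show which lineages started first.

So I'll rebook and make Thursday a pilot. I need 10–12 hours of growth after loading, followed by at least 10 hours in drug, imaged every 10 minutes. I'll measure the tubing lag with dye. If it is 50 minutes, the pump has to switch at −50 for arrival at zero.

Next I'll plot (mean − baseline)/(maximum − baseline) and see when it holds above 0.9. My guess is six to eight hours, but that is extrapolated from someone else's device. Erring late is the safer choice. Once the curve is level, I'll average five frames per lineage and subtract its own baseline. I'll also draw the histogram without dying cells and packed channels, in case they inflate the spread.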